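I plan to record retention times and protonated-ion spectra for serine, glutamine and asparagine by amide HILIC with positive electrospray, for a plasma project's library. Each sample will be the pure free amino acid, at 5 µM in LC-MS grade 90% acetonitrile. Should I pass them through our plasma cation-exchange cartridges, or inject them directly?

Best answer: Overloading is unlikely at 5 µM. Your plan does resemble a troublesome one, in which a sensitive detector receives an uncleaned sample and other constituents mute the target. That requires an interfering substance to come along in quantity.

Plasma brings abundant sodium, which suppresses ionization. Removing over 90% can even enlarge the [M+2Na−H]⁺ peaks of polar amino acids eluting after it, probably because suppression limits them more than sodium supply does. Only the earliest, least polar ones show decreases.

Your vials, however, contain free amino acids in clean solvent. They bring no salt load, so there is no suppression by sample sodium for a cartridge to relieve. Inject them directly and record your retention times and spectra as usual.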